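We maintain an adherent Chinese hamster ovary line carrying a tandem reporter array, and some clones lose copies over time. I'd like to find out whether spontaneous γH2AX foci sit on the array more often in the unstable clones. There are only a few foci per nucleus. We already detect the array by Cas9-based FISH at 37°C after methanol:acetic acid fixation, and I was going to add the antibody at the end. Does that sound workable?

Move the antibodies to the beginning, because acid extracts histones and could erase your few foci. Fix in cold methanol (5 minutes, −20°C), wash, block, and finish both primary and fluorescent secondary staining. Then apply fresh 1:1 methanol:acetic acid (20 minutes, −20°C), wash three times in PBS and run FISH. Completed staining needs no crosslinker to survive. Counts should persist, although contrast and measured colocalization may weaken. Experience differs between labs and your line is unvalidated, so first confirm that fully processed coverslips give the same counts as methanol-only ones.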